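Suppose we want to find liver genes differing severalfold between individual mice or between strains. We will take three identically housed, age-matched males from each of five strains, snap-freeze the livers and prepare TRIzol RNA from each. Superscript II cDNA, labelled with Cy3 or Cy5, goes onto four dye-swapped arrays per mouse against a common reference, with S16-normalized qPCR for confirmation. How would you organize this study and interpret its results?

Think about the mouse's last morning. Its liver is following the clock and the time since its last meal. Then its cage moves and its companions disappear one by one. Stress can induce immediate-early transcripts within tens of minutes, and some clock and metabolic genes shift severalfold over a few hours. Collecting strain by strain across a day could therefore create false strain differences. A short, interleaved collection should confine this to a few responsive genes.

After death, the liver becomes ischaemic, but a couple of minutes before freezing changes few transcripts appreciably. The RNA then stays stable until it meets TRIzol, provided the tissue doesn't thaw first. Extraction differences would carry through all four arrays and the qPCR, so they could pass for individuality. However, normalization removes overall yield differences, and gene-specific variation between intact preparations is typically tens of percent. Severalfold errors would require obvious degradation or a failed reaction, which integrity checks and separate labellings should reveal.

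Your design should work for the differences you want. Collect within about an hour, in three rounds of one mouse per strain, with consistent food access and waiting animals kept outside the procedure room. Freeze the same lobe promptly and mix strains across processing batches. Test mice against array variation, and strains against variation among their three mice. Confirm hits with fresh cDNA, checking that S16 is steady. Read confirmed severalfold differences as biological, remembering that individual differences may reflect recent feeding, social rank or inflammation rather than permanent traits.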